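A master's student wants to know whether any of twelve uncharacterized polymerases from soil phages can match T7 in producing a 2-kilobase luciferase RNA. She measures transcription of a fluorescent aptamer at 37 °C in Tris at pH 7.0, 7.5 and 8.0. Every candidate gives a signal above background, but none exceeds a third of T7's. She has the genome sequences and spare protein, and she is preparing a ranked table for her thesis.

**Question 1. Do her three conditions establish that the candidates are inferior to T7?**

They do not, because her range ends at neutrality. A phage polymerase can remain sluggish at pH 7.0 and then climb steeply to a maximum near 6.5. For such an enzyme, ordinary T7 conditions underestimate output by a factor of roughly two to six, which is enough to reorder her table. Support for this behavior is limited, and its mechanism is unknown, so she has to measure each candidate instead of applying a correction factor.

**Question 2. How should she repeat the screen?**

She should first confirm that each promoter reflects motifs shared upstream of several genes in the source genome. The essential change is then to test every enzyme, including T7, at both pH 6.5 and 7.5 at 37 °C, with 6.0 and 8.0 as useful extras.

Tris has little buffering capacity below 7, so she should use 40 mM MES for the acidic reactions and HEPES for 7.0–8.0. She should verify pH at reaction temperature with magnesium and NTPs included, and run two buffers at one pH to separate buffer effects from acidity.

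Before rejecting a weak enzyme, she should cover pH 6 to 9 at intervals of 0.5, widening the range if the maximum falls on a boundary. Fine adjustment of promoter, temperature and magnesium comes afterward.

**Question 3. Which numbers belong in the table?**

Aptamer brightness depends on pH, so she should read all samples after dilution into one neutral dye buffer. She then calculates:

Relative signal = (candidate's best signal − blank) ÷ (T7's best signal − blank).

That score gives a shortlist. The final order comes from making the 2-kilobase RNA, purifying it and examining it by denaturing electrophoresis:

Usable yield = total RNA mass × full-length fraction.

Both numbers are needed because good output of a short RNA can conceal poor completion of a long one.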